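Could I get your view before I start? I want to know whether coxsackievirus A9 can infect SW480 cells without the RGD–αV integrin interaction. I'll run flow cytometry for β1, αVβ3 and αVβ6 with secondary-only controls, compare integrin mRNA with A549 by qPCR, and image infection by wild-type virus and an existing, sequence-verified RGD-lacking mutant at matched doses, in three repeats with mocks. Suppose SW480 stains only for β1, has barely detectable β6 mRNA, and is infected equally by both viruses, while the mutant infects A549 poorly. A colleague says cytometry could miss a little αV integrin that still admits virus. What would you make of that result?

Your colleague is right that cytometry can miss a few receptors, especially after cells have been detached and washed, and your panel doesn't cover every αV pairing. But consider what the mutant experiences on reaching an intact SW480 cell. Even if it meets an αV integrin, it has no RGD with which to engage it. Wild-type virus could use that integrin, so if this route carried much of the infection, wild type should do better. It doesn't.

Could the dose be so high that both viruses infect every susceptible cell, hiding a difference? That would matter for claiming equal efficiency if infection were at a plateau, which your images and a dilution would reveal. It would not explain away the mutant's entry. Its poor infection of A549 also shows that losing RGD carries the expected penalty where that route matters.

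I would conclude that coxsackievirus A9 can infect SW480 without the RGD–αV integrin interaction, and I would go ahead as planned. The mutant carries the argument, with cytometry and qPCR in support. Just keep the claim to that interaction, since these results don't identify the alternative receptor or exclude an RGD-independent role for an integrin.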